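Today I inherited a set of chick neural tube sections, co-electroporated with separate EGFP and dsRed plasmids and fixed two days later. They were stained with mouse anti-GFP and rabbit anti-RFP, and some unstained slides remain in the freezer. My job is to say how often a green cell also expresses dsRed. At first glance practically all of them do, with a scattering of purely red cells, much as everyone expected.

Certain rabbit anti-RFP antibodies bind EGFP too, so green cells can stain red without containing dsRed. Simply counting could give me the expected answer either way, and the purely red cells show only that dsRed is not appearing green. I need EGFP-only neural tube, stained with every antibody and imaged identically, and I should inspect both dim and bright cells. If they stay red-negative, I can count. If they show red that vanishes without anti-RFP, I will score native dsRed on the freezer slides, leaving that antibody out and accepting that I may miss faint cells.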